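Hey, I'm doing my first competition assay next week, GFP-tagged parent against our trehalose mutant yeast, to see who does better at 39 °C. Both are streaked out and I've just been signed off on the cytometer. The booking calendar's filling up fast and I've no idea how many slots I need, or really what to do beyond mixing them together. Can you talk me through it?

Book nine slots of about an hour: a practice run, time zero, then daily for seven days. Heat differences can stay hidden for a day or two, possibly because cells still carry material made at 30 °C.

1. Grow three separate colonies per strain overnight at 30 °C.
2. Set gates with each strain alone, including heated samples, since dead parents can lose GFP and resemble mutants. Propidium iodide helps exclude them.
3. Mix pairs 1:1, dilute to OD600 0.05 and measure the starting ratio.
4. Split each mix between 39 and 30 °C, shaking.
5. Every 24 hours, count 20,000 live single cells and dilute back to 0.05 in prewarmed medium.
6. Plot ln(mutant/parent) against time and compare slopes once they're steady. A steeper decline at 39 °C means a heat-specific disadvantage.

If you have the untagged parent, compete it against the tagged one too, to measure GFP's cost.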